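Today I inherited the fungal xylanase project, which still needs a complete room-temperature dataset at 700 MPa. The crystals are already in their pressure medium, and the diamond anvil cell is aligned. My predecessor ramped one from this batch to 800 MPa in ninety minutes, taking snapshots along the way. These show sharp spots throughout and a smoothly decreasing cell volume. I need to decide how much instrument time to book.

Does anything here call for a second day? It would if diffraction collapsed at a conformational transition on the way up. In that case I would leave a crystal overnight well below the collapse before continuing. But this batch has already passed my target on a continuous ramp, with its order intact and no break in volume, so the extra night would solve nothing. I'll book one ordinary session, use the same ramp to 700 MPa, let the pressure and lattice settle, and record the full dataset.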